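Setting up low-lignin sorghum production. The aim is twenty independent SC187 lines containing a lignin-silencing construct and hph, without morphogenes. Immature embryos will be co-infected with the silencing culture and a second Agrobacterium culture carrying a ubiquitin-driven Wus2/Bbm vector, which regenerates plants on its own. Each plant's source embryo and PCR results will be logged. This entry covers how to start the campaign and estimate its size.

Compare our vector with the PLTP-driven Wus2/Bbm helper pGL190 before committing the campaign's embryos.

1. Divide one batch between the two helpers. Working alone does not guarantee working as a helper, as limited evidence shows for Axig1:Wus2 in RTx430. Our promoter, genotype and trait need their own test.
2. Mix nine parts of the same silencing culture with one part of each helper, so that only the helper differs. Include each culture alone to show what it produces unaided.
3. Regenerate plants, since early fluorescence confirms only delivery.
4. Screen by PCR for the construct, hph and Bbm, because both escapes and morphogene carriers must be discarded.
5. Check plants sharing an embryo by adaptor-ligation PCR beside wild type, because several may represent one event.
6. Divide twenty by the independent, morphogene-free events per embryo to size the campaign. Use our own rate, as the expectation of roughly one in ten for pGL190 with a reporter is weakly supported in SC187.
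7. If both fail, review delivery, selection, embryos and construct. Keep our vector if it matches pGL190, and switch if only pGL190 works.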